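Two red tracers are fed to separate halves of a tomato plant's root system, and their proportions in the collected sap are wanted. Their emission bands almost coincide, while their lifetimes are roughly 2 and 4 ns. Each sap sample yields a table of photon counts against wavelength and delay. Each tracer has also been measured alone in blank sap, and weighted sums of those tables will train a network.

At any wavelength, the signal is a height multiplied by a decay shape: M(λ,t) = A(λ)D(λ,t). Photons from the two tracers add, so

D = w exp(−t/τ₁) + (1 − w) exp(−t/τ₂),

where w = f₁b₁/(f₁b₁ + f₂b₂), f is concentration fraction, and b is initial brightness per unit concentration at that wavelength.

Composition therefore changes D appreciably, while barely changing the shape of A. Yet scaling the whole table by one number lets the network learn that faint spectral cue. Small spectral deviations in real sap then become large composition errors, invisible in synthetic tests.

It follows that A should be divided out. Subtract background, crop from the peak, and sum references per unit concentration at equal exposure. Summing first keeps w correct. Since division scales noise by 1/A, exclude one fixed set of dim wavelengths. Then divide every remaining decay by its own peak, in training tables and samples alike.

This has had little experimental testing, so check it against whole-table scaling using sap spiked with known tracer ratios.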